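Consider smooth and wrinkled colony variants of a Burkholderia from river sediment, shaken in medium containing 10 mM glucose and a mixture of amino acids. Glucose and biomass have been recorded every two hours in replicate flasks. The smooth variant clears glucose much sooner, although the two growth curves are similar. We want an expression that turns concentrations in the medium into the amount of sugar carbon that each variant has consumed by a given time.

The usual expression is six times the fall in glucose, and its flaw is the assumption that every molecule lost to the assay has left the medium. Glucose oxidized to extracellular gluconate stops registering while all six carbons remain available.

To derive a better expression, let G be glucose, A gluconate and K 2-ketogluconate, all in mM at constant volume. By time t, an amount x of glucose has become gluconate, and an amount y of gluconate has become 2-ketogluconate. Call the net uptakes of the three compounds u, v and w. Then:

G(t) = G(0) − x − u

A(t) = A(0) + x − y − v

K(t) = K(0) + y − w

Glucose loss equals x + u, which mixes conversion with uptake. Adding the equations cancels both conversions. With S = G + A + K, we obtain:

**Net sugar carbon consumed = 6(u + v + w) = 6 × [S(0) − S(t)] mmol/L.**

Thus a flask left with 0.5 mM glucose and 7.5 mM gluconate would have consumed 12 mmol/L of carbon, although glucose alone suggests 57.

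We cannot set x to zero because the genome has no annotated glucose dehydrogenase. Such cultures can hold roughly three to nine tenths of their glucose as gluconate for later use, with the share differing between variants. Those proportions are not established across species or media, so each term in S must be measured.

Obtain S(0) from uninoculated medium and S(t) from cell-free supernatants through stationary phase, sampling densely as each variant runs out of glucose. Quantify the compounds together by proton NMR with an internal standard. Plot each and their total against growth, judge the first decline against replicate variation, and read exhaustion from S. Finally, check biomass against all carbon removed, including amino acids and organic acids, allowing for respiration and secretion.

Because A depends on production minus removal, its concentration cannot distinguish slower formation from faster uptake.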